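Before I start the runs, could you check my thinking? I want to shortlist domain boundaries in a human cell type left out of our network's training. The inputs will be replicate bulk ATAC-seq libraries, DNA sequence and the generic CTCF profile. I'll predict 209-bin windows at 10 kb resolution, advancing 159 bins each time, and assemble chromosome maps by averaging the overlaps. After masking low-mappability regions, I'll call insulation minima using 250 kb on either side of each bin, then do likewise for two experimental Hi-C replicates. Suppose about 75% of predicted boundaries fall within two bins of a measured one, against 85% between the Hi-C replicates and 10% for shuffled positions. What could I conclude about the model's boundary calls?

I'll start with whether the stitched map contains everything the insulation score needs. Each window covers 2.09 Mb and advances 1.59 Mb, leaving 50 bins, or 500 kb, of overlap. The score reaches 25 bins to either side, so its most distant pairs are about 50 bins apart. Every pair separated by up to 50 bins falls within at least one window. The coverage is just sufficient, though a wider insulation setting would start to reach unpredicted pixels.

Could disagreement at window edges still create false minima? Averaging softens it without necessarily removing it. However, seams lie on a fixed grid unrelated to biology, so their calls should match Hi-C at about the shuffled rate of 10%. If genuine calls matched at 85%, a mixture with roughly 13% seam calls would give 75%. Seams could thus explain some of the shortfall, but they couldn't manufacture the agreement. Plotting unmatched calls against position within the 159-bin step would expose them.

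The tolerance also looks reasonable. Two bins either way makes a 50 kb target, and with boundaries roughly every 500 kb, I would expect about 10% by chance. The measure is far from saturated, and the model covers 65 of the 75 percentage points between chance and replicate agreement, or about 87%.

My remaining question is where that skill comes from. Many boundaries are shared between cell types, so sequence and generic CTCF could supply much of it. That limits claims about cell-type specificity, but shared boundaries are still correct entries on a shortlist.

I would conclude that the model's calls are good enough for shortlisting in this held-out cell type, with about three in four lying within 20 kb of a measured boundary, approaching experimental reproducibility. I would go ahead, also calculating the reverse match to learn how many boundaries it misses, and testing cell-type-specific boundaries separately before claiming those.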